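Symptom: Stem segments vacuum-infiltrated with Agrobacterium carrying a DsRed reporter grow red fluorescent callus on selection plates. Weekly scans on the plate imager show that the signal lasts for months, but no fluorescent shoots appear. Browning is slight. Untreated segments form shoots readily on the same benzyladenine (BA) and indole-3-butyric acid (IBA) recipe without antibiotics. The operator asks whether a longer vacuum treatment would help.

Screen the shoot medium again on infiltrated segments under selection, and include a different auxin. Lasting fluorescence shows that DNA delivery works, so harsher infiltration may only add damage. Infected, selected cells can need different hormones from untreated tissue, and extra IBA may achieve nothing because related auxins are not interchangeable.

Test IBA and indole-3-acetic acid (IAA) separately at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L, each with BA at 1.5, 2.0, 2.5 and 3.0 mg/L. Wider spacing can skip a narrow response. Include the current recipe as a control.

Leave segments on their assigned combination from preculture until shoots form, renewing plates every two weeks. Returning them to the old recipe would defeat the test. Allow about 150 segments per combination for a 95% chance of seeing a shoot at a 2% success rate, divided among at least four plates and several infiltrations.

Choose by independent red shoots per infiltrated segment, since total plate fluorescence includes callus. Support for IAA comes from one grapevine cultivar, so let your own counts decide.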